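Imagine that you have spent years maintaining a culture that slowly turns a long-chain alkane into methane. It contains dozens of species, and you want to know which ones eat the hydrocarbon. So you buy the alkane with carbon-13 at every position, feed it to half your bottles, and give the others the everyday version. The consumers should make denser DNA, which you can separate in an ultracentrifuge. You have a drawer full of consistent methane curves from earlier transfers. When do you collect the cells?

Most of us would pick a date from the drawer, reasoning that heavy carbon changes reaction rates by only a few percent. Yet with fully labelled hexadecane, a culture may need something like half as long again. On your chosen day, the controls could be nearly finished while the labelled cells have made little DNA. Nobody knows why, the evidence is sparse, and it does not hold for every substrate, so you cannot simply apply a correction factor.

What you should hold equal is the fraction of alkane converted. Follow the methane, take away what unfed bottles make, and divide by the theoretical amount, which for hexadecane is 12.25 moles per mole. Collect each treatment as it reaches your target, allowing up to double the familiar time.

What if you must commit to dates in advance? Call the familiar time T. Take single controls at 0.9, 1 and 1.15 times T, and single labelled bottles at 1.05, 1.4 and 1.7 times T. Then measure how far each got, and compare gradients from those that got equally far.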